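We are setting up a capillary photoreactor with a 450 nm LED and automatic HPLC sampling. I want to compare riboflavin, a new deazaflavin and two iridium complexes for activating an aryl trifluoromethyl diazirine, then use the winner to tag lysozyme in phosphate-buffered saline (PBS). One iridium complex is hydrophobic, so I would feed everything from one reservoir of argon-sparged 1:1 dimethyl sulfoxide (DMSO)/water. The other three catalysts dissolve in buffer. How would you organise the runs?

A ranking taken straight from that reservoir could discard your best aqueous catalyst. In argon-sparged vials, one deazaflavin consumes this type of diazirine within about five minutes in PBS, yet has not quite finished after fifteen in 1:1 DMSO/water. If your candidates respond similarly, they will look weaker than they are in buffer. Check before committing to one feed.

1. Prepare DMSO stocks of 10 mM diazirine and 1 mM catalyst.
2. For each buffer-soluble catalyst, add 10 µL of each stock per 1 mL of PBS at pH 7.4, giving about 2% DMSO. Prepare a matching solution in DMSO/water.
3. Seal the feeds and sparge with argon for 10 minutes.
4. Collect samples at illuminated residence times of 1, 2, 5 and 15 minutes, and repeat with the lamp off.
5. Divide each diazirine peak area by that of an internal standard. Conversion is one minus the illuminated ratio divided by the dark ratio. Shorten the exposure if both solvents give complete conversion at one minute.
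6. Keep the shared solvent wherever the curves agree below full conversion. If they separate in either direction, benchmark that catalyst in PBS.
7. Run the hydrophobic complex separately if you wish, leaving it out of the aqueous ranking.
8. Try the leaders on lysozyme, because equal diazirine conversion can give unequal protein labelling.

The scientist asks, "If riboflavin is sluggish in the mixture, can I count on buffer to rescue it?"

No. Buffer with 2% DMSO gives complete conversion for that one deazaflavin, but the benefit is not established for flavins, and some close deazaflavin relatives convert less than half of the probe. Riboflavin might simply be poor at this reaction. PBS is still the first thing to try, since your protein will be in it. Run the paired curves, and where they disagree, choose by the buffer result.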